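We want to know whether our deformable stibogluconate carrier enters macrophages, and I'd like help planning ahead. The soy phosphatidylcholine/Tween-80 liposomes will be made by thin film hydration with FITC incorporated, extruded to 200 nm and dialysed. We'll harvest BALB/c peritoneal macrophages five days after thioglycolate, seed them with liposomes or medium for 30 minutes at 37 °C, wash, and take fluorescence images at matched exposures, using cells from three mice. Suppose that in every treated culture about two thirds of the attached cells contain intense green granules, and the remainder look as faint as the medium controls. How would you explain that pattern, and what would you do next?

Let's follow the fluorescein, since that is all the camera reports. It starts in the lipid film, but phosphatidylcholine and Tween offer no amine for FITC to couple to, so it is only trapped or partitioned. Dialysis removes much of the free dye, and some of the rest can escape on dilution into medium and react with cell proteins. Could that explain our images? Free dye should stain nearly every cell to some degree, whereas we have discrete granules and a third of the cells at background. Eosinophil granules bind FITC avidly, especially after fixation, but eosinophils are unlikely to make up two thirds of the attached cells at day five. Some leakage is likely, but it probably doesn't dominate.

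Could the green be something else? Elicited macrophages do autofluoresce, but our matched medium controls already show that level. Stibogluconate is not a green fluorophore, and these lipids would have to be enormously brighter than expected to mimic the label.

Next we ask which cells receive the dye. We are adding liposomes to fresh peritoneal exudate, without first enriching by adherence. It is mostly macrophages, but includes eosinophils, lymphocytes and some neutrophils, and a wash at 30 minutes can leave a fair number behind. These generally take up far less liposome, so our denominator is attached cells of several kinds.

The likeliest explanation is that macrophages have taken the carrier into endosomes, while the faint third consists largely of other leukocytes, perhaps with some less active macrophages. We shouldn't report that only two thirds of macrophages take it up. Next we would stain for F4/80 and Siglec-F in non-green channels and score uptake within macrophages, confirming internalisation with confocal sections or trypan blue quenching. A free FITC control and a lipid-anchored dye would tie the signal to the carrier, while showing drug delivery would require measuring cell-associated antimony.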